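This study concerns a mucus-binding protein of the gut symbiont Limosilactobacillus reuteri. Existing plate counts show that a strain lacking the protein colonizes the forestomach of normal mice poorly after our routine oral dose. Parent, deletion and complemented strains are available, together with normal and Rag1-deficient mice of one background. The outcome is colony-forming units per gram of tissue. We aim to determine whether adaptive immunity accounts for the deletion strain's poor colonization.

We will first compare parent and deletion strains in Rag1-deficient mice at the routine dose and at tenfold and hundredfold dilutions. A single dose could let a weak colonizer catch up in these animals, exaggerating immunity's role. Evidence for this is limited to a different system, so the pilot will assess it here.

Confirmation will use a dose giving strain separation and consistent parent colonization well above detection, with approximately ten new mice per strain and host, including the complemented strain. All doses will be reported, whether or not any separates the strains.

At each dose shared by both hosts, we will model log10 burden on strain, host and their interaction. The interaction estimates how much adaptive immunity changes the parent-minus-mutant gap. Undetectable mutant burdens will yield lower bounds on gaps. Normal mice will also provide day-three tissue and later antibody measurements to assess establishment.

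Persistent separation will indicate a function independent of adaptive immunity, without ruling out evasion. Concluding immune dependence will require equivalence near the parent's colonization threshold and a normal-mouse defect coinciding with adaptive responses.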